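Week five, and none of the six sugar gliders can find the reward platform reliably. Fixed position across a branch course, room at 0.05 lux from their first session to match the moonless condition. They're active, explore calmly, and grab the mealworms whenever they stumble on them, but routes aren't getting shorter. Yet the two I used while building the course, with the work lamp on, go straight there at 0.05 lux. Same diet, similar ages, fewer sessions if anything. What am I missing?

Most likely they need more light to learn the route than to run it. Your two successful gliders could see the layout and landmarks under the work lamp, while the other six have never had a good look at either. Calm exploration and eager eating argue against fear or poor motivation.

Put the lamp back where it was for three of the six, and keep the others at 0.05 lux. Give both groups three to five trials a night for about five nights, scoring path length and wrong turns. If the lit group improves, train everyone that way until about 80% of runs are direct on two consecutive nights. Then step down through roughly 5, 1, 0.2 and 0.05 lux, with a session or two at each, going back a step if routes lengthen. Allow 20 to 30 minutes of dark adaptation before dim sessions.

If light doesn't help, consider these next:

- The original pair may have learned a simpler course as you built it. Start the others one branch from the platform, then move the start back and add junctions after every few direct runs. This is also your best fallback whatever the cause.
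- Wandering may pay well enough. Use a fixed start, end trials after about three minutes, reserve mealworms for the platform, and run before the main feed.

Once routes are direct, wipe or swap the branches and run an unbaited probe to check that they aren't following scent.

If your question is how they navigate a familiar route in near darkness, lit training is just a step to report in the methods. If it's whether they can learn one there, these five weeks are a result, so keep the dim group going and analyze the original pair separately.

Also check your target level before writing it up. Moonless starlight is around 0.001 lux, and 0.05 lux is closer to partial moonlight.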